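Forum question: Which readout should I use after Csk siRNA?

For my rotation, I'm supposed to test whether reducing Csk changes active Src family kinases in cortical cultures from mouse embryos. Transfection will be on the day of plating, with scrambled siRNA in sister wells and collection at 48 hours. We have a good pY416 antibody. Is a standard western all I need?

Best answer: Most people would start with lysate pY416 normalized to total Src, but that can make a working knockdown look ineffective. In your system the overall signal changes very little, whereas a larger share of it co-purifies with cell-surface proteins. Normalizing to Src won't reveal that.

Tag the living cells with sulfo-NHS-biotin at 4°C and quench with glycine. Make a 1% Triton X-100 extract with protease and phosphatase inhibitors and no SDS. The detergent matters because the kinases reach the beads by clinging to tagged proteins. Hold back some cleared extract as input, run a streptavidin pull-down on the rest, and blot both for pY416 together.

Calculate pull-down/input for each well, using equal labeling, capture and loaded fractions. A higher value after knockdown means that a bigger share of active kinase is surface-associated. Local activation and increased binding are both candidate explanations, and this assay doesn't choose between them.

Run both samples from every well, and present their separate intensities with the ratio so that parallel increases stay visible.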